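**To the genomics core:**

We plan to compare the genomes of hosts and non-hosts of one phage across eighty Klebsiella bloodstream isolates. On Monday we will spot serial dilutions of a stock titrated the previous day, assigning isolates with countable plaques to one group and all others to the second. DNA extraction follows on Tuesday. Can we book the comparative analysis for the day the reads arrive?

**Reply:**

A decayed stock is the usual fear in these screens, but yours will be freshly titrated. My concern is that membership of the first group requires more than the property you are studying. Whenever detection involves an additional hurdle, real positives that fail it end up among the negatives. Virologists meet this when counting Newcastle disease vaccine vectors by visible cell damage: infected cells that change only subtly are overlooked.

Your hurdle is that infection must travel through agar before the lawn matures. An isolate can release progeny without achieving that, so your second group may contain hosts, weakening real genetic associations.

Sequence as planned, but allow about another week before fixing the groups. An opaque zone at high titre with no plaques is an unresolved result. Infect each such isolate in exponential-phase broth at 0.1 phage per cell and shake for 24 hours at 37 °C. Measure starting and final titres on the propagation strain, removing cells first, and include cell-free and uninfected controls. Schedule two independent runs in duplicate. Isolates with a reproducible rise beyond titration error and the cell-free control join the hosts, labelled "amplified in broth without forming plaques". Book the analysis for after the second run.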